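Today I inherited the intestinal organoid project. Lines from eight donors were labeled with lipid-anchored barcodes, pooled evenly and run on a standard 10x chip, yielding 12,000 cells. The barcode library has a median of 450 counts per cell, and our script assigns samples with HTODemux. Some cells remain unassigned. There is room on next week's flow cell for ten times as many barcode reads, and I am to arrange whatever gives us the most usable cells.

More reads could cost us cells. Beyond an optimal depth, HTODemux and GMM-Demux can turn good singlets into called doublets even as negatives shrink. About 100 counts per cell usually suffices, so I will hold the order unless our tags prove very noisy.

First I need an expectation that ignores the tags. Total doublets should be D = 12 × 0.8% = 9.6%. Only mixed-sample pairs are visible, giving D × (1 − Σp²), where p is each line's share. That is 8.4%.

I will move to deMULTIplex2, though CellBouncer's demux_tags would also do. Evidence for the depth effect is narrow and fixes no optimum, so I will run the old and new callers on identical barcodes at full depth and at 0.1%, 1%, 10% and 50%, with three draws each. Doublets rising past 8.4% would suggest overcalling, especially if several genotype demultiplexers find only one donor in them.

Finally, I will look for too few doublets or too many unassigned cells. Both hashSolo and relaxed hashedDrops can let doublets through, while default hashedDrops can strand good cells.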